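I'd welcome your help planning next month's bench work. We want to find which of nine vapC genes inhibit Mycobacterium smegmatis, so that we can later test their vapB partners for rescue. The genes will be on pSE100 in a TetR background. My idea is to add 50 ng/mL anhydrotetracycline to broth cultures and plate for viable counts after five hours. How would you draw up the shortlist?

Run your induction, and also electroporate each of the nine into a host without TetR, using equal DNA amounts and an empty vector reference. Induction alone can leave your shortlist incomplete: it misses Rv3320c on pSE100, which costs unrepressed M. smegmatis about 99.9% or more of its transformants.

Express each yield per microgram as a percentage of the reference. Expect inhibitors at 0.1% or below, while others may dip to 10%. Only two negative results justify "negative at the expression achieved." Take anything positive in either assay into the rescue experiments.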